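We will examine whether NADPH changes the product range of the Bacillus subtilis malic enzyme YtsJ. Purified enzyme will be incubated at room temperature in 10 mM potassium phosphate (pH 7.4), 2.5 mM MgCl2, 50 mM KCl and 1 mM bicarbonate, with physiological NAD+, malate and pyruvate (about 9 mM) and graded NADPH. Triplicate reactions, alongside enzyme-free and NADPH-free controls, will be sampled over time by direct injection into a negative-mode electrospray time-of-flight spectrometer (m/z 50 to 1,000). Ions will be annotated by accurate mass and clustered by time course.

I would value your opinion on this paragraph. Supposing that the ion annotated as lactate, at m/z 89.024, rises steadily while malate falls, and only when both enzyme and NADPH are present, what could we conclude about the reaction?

Your ion fits C3H5O3−, a formula that lactate shares with 3-hydroxypropionate, glyceraldehyde and dihydroxyacetone. To mislead you, one of those would have to supply most of the rise. The trioses have no plausible route from these substrates, and 3-hydroxypropionate would require removing the other carboxyl of malate, which is unfamiliar chemistry for a malic enzyme. Lactate is one ordinary step from either malate or pyruvate, so I would accept the assignment.

The salts will suppress ionization, but they are constant and cannot readily make one ion rise while another falls. Heavy isotopes of 9 mM pyruvate contribute the equivalent of roughly 50 µM near m/z 89.013, but that background would also appear in your controls.

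The more substantial question is the route. Malate could lose CO2 to give lactate with no net cofactor consumption, or it could be oxidized to pyruvate while NADPH reduces pyruvate from the pool. If you supply, say, 0.3 mM NADPH, simple reduction without recycling must stop at 0.3 mM lactate, while changing the pyruvate pool by only about 3%. A flat pyruvate signal would therefore tell you little. Calibrated lactate production well beyond the NADPH supplied, matching the malate lost, would show net conversion of malate to lactate, although it would still allow cofactor recycling through free pyruvate.

You could conclude that NADPH changes the product range of the YtsJ preparation, enabling lactate formation alongside malate consumption. The likeliest reading is a malolactic-type reaction, converting malate to lactate and CO2, but these time courses alone do not establish that it is direct. To settle that, use uniformly 13C-labelled malate with your unlabelled pyruvate. Direct conversion will give mainly triply labelled lactate at m/z 92.034, whereas reduction of free pyruvate will initially give mainly 89.024.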